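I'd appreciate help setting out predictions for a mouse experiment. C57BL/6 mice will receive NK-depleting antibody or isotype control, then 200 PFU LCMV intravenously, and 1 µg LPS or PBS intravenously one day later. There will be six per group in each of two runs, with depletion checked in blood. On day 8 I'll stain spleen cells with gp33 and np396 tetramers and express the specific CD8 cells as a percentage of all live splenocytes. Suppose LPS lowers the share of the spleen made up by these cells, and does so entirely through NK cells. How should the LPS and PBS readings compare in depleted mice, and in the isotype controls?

Tetramer staining identifies CD8 cells that recognize gp33 or np396, and dividing by all live splenocytes gives their share of the spleen. That share can move because the specific cells change in number or because other populations do. A change in spleen cellularity would matter for a claim about absolute numbers, but your supposition concerns the share itself, which is exactly what you measure. Any effect of LPS on it, by either route, is assumed to require NK cells.

In the isotype controls, LPS-treated mice should therefore have a lower percentage of tetramer-positive CD8 cells than PBS-treated mice. In effectively depleted mice, the LPS and PBS readings should be about the same, for both epitopes.

Depletion may itself shift the baseline, since NK cells can restrain antiviral T cells, so the depleted pair need not match the isotype PBS group. Compare LPS with PBS within each antibody treatment, and test the prediction as an interaction between depletion and LPS, with run included as a blocking factor.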